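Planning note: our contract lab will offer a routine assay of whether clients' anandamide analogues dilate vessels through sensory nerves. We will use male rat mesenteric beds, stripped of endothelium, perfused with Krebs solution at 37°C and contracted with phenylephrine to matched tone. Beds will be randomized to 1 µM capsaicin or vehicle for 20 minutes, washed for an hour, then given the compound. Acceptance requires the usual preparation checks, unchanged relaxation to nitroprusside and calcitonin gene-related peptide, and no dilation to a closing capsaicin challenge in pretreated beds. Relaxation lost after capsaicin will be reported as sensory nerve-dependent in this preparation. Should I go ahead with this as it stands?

The main way this assay could mislead is if capsaicin weakened relaxation by acting on the muscle. Its direct effects on smooth muscle channels generally need around ten micromolar or more, well above your exposure. At a typical flow of a few millilitres per minute, an hour's wash also passes a couple of hundred millilitres through a gram or two of tissue. Some capsaicin could linger in mesenteric fat, but any residue large enough to impair dilation should show in the nitroprusside or calcitonin gene-related peptide responses. The latter tests the very pathway these nerves use.

The opposite risk is that the nerves are incompletely silenced or recover, so that a nerve-dependent compound looks independent. One micromolar is well above the concentration needed to activate them, and twenty minutes is long beside the few minutes over which they release peptide. Replenishing those stores depends on synthesis and transport from cell bodies that the isolated bed no longer has. Any recovery of sensitivity during the run would be caught by the closing challenge, which comes after the compound and so covers the relevant period.

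Rundown over a few hours, or differences in starting tone, could shift relaxation appreciably, but randomized vehicle beds age for the same time and tone is matched. Endothelial contributions are removed in both groups. An analogue that also relaxes muscle directly will leave a capsaicin-resistant component, which the comparison measures. Finally, loss of relaxation would not establish that a compound binds TRPV1 itself, or that it behaves the same way in an intact animal, but your reporting language claims neither.

The risk of wrongly attributing dilation to sensory nerves is low with these acceptance criteria, so go ahead as it stands.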